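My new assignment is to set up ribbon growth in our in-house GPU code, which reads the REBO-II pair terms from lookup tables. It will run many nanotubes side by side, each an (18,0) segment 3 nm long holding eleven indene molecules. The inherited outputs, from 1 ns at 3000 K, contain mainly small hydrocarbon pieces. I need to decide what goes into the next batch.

The pieces probably stay apart because their hydrogen will not leave. It is tempting to multiply the C–H attraction table by 0.8, but the well depth falls disproportionately, from 4.53 to about 3.2 eV. I need roughly 3.7–4.0 eV. Much below that, too little hydrogen stays on the edges to keep a ribbon open, and I should expect cages or the beginnings of an inner tube.

I will therefore regenerate that table with only β changed, starting from 1.54 Å⁻¹ in place of 1.4344. To verify it, I will find the minimum of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with the C–H parameters. The depth should be near 3.8 eV.

The batch will cover 1.50 through 1.57 at intervals of 0.01, with all hydrogen kept. I will include several packings, since their influence is unknown. After minimizing, I want many hexagons, an average departure from the best-fit plane of around 0.6–0.8 Å, and a bound H/C ratio near 0.3. Leftover hydrogen-rich pieces will send me upward in β, and bare, curling carbon will send me downward.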